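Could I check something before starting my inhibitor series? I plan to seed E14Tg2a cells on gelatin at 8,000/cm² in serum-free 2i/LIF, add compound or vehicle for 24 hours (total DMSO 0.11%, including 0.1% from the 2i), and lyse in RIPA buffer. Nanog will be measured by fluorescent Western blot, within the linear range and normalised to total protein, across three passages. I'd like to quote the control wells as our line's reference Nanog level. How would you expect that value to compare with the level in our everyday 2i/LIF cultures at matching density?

My first thought is whether the vehicle could shift Nanog, since DMSO can affect pluripotency and differentiation. But the everyday cultures already contain 0.1% DMSO from the 2i, so any effect of that amount is part of the line's normal baseline. The controls add only 0.01 percentage points, roughly 1.4 mM on top of 14 mM. Nanog would need an implausibly steep response to that increment for it to show on a Western, especially while MEK inhibition, GSK3 inhibition and LIF hold its expression high and fairly uniform.

I also wonder about time since plating and feeding. With the same medium and matching density, though, I see little reason for an appreciable shift, as replating is part of these cells' routine. Total protein normalisation within the linear range suits the comparison.

I would expect the control wells to match your everyday 2i/LIF cultures, with a ratio close to one within ordinary blot and passage variation. You can reasonably quote them as the line's reference Nanog level in 2i/LIF, stating the density, harvest time and 0.11% DMSO. Because the signal is in relative units, keep aliquots of that lysate to link later blots to it.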